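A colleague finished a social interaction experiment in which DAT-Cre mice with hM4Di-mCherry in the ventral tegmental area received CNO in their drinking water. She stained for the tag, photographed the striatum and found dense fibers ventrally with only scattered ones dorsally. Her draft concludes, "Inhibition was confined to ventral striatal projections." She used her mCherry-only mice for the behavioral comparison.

The images establish only that little receptor was detectable dorsally. Fusion staining can miss axons even after amplification, and CNO acting at the cell bodies can still reduce their output. She should stain and image the mCherry-only brains identically, after confirming comparable vectors, injections, expression times and labeled cell populations. If unfused mCherry extends further, that wider field was potentially affected. If the maps agree, she can say "preferentially targeted." The word "confined" would require dorsal release measurements with and without CNO. Until then, the draft should leave dorsal involvement open.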